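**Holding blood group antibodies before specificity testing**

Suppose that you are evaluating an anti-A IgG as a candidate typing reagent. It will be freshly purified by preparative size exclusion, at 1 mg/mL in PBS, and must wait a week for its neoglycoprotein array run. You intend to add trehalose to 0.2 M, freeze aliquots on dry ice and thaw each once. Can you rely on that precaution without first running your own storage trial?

Yes. Trehalose is known to reduce freeze–thaw artifacts in IgG, and brief storage after freezing on dry ice fits that use.

1. Measure the concentration, then add one volume of 1 M trehalose to every four of antibody before the first freeze. Without protection, IgG in PBS can develop false binding that resembles a specific cross-reaction and could disqualify a good reagent.
2. Write 0.8 mg/mL on the tubes, so that the array dilutions account for the added volume.
3. Freeze single-use aliquots on dry ice and move them to −80 °C. Discard leftovers, since artifacts accumulate with repeated cycles.
4. In the scheduled run, read the dinitrophenylated albumin and α2-8, α2-4-linked Kdo trisaccharide spots along with the blood group antigens. These report on sample quality, whereas analytical size exclusion can look normal in an affected sample.
5. If either stands out in isolation, retest freshly purified, unfrozen antibody before rejecting the candidate, so that handling is not mistaken for poor specificity.

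Go ahead with the trehalose aliquots and assess anti-A specificity in the run as booked.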